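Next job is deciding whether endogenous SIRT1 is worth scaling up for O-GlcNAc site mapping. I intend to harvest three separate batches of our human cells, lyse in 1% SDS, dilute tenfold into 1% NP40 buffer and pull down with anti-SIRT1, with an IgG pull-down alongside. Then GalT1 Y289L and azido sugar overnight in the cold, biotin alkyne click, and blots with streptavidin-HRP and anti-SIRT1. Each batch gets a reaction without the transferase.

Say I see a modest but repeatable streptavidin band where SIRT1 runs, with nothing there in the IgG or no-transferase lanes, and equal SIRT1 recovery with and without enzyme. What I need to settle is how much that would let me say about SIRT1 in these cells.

GalT1 Y289L adds the azido sugar to terminal GlcNAc, so a band that needs the transferase points to that sugar. The blank no-enzyme lane excludes nonspecific click labelling and endogenous biotin, and equal SIRT1 recovery means it isn't blank for lack of protein. The IgG lane excludes material that simply sticks to beads or antibody.

Could the sugar be on a partner that runs at the same position? OGT is itself modified and, at about 110 kDa, runs close to SIRT1. However, a partner would have to stay bound through 1% SDS, or rebind efficiently in the diluted lysate, in all three batches. Denaturing lysis strips off ordinary noncovalent partners, so this is unlikely. The enzyme can also label GlcNAc-terminated N-glycans, but SIRT1 is a nuclear and cytoplasmic protein that doesn't pass through the secretory pathway, and reduced antibody chains run far below it.

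The modest intensity says little about occupancy, because it also depends on recovery, labelling efficiency and exposure. The blot doesn't reveal the number or position of the sites either, which is what the mapping is for.

I could therefore say with good confidence that endogenous SIRT1 is O-GlcNAcylated in these cells under these culture conditions. That justifies scaling up for site mapping, with an OGA inhibitor present during preparation and enrichment of the tagged peptides.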